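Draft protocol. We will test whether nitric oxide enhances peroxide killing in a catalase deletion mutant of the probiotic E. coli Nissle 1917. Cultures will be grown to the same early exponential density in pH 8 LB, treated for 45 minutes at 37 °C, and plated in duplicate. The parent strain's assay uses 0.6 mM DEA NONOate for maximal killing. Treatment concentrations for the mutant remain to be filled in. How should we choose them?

Comments. Growth phase strongly affects peroxide tolerance, but harvesting at a matched early density already controls it.

The only dose you have to go on was maximized in cells containing the main target. With that target removed, a chemical's lesser actions decide the outcome. If one sensitizes and soon saturates while another defends the cell, adding more can produce less killing.

NO behaves this way in catalase-deficient K-12. A little stops respiration and promotes iron-dependent damage, while 0.6 mM donor brings protection, possibly by binding iron, and little net sensitization. For Nissle this is only a suspicion, but borrowing the parent's dose could bury a second pathway and make catalase appear to be the only target. Settle it by retitrating both agents, taking the donor downward.

1. Find a roughly bacteriostatic H2O2 concentration, trying 0.5 mM first, and pair it initially with 0.06 mM donor.
2. If possible, determine the least donor that halts oxygen uptake, and cover that dose through about fivefold higher.
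3. Cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2, shifting the ranges to match those findings.
4. Calculate I = log10[S(both)/(S(donor) × S(H2O2))], where S is the surviving fraction. Plot it against donor dose, reading negative values as sensitization and positive values as protection.
5. Treat an isolated zero as possible cancellation. Conclude that no detectable target remains only if the whole grid, including the low donor doses, lacks sensitization.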